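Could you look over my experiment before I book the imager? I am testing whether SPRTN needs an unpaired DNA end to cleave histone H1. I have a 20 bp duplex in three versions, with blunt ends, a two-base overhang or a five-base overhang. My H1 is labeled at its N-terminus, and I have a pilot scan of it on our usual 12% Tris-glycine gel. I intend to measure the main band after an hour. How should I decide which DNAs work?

Relabel the H1 before you compare them. With a short blunt duplex, SPRTN mostly takes about 2 kDa off the C-terminus. Your dye would stay on a nearly full-sized protein that can merge with the starting band, and you could wrongly conclude that an overhang is essential.

Put one Cy5 on a cysteine at the very C-terminus and clean away all free dye. Incubate 1 µM H1 with 2 µM SPRTN and 2.7 µM purified duplex at 30°C, pH 7.4 and 150 mM NaCl, taking samples over two hours. Switch to Tris-Tricine, stop while the front is still on the gel, and image the unstained lanes from top to bottom.

A DNA works if any product builds up beyond your no-DNA and no-enzyme controls, even if it is only the tiny peptide. Catalytically inactive SPRTN should not produce it.

For speed, normalize the full-length signal to time zero, fit F(t) = P + (1 − P)exp(−kt) with plateau P, and compare k(1 − P). Short overhangs tend to be fastest, but a slower blunt duplex still counts as an activator.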